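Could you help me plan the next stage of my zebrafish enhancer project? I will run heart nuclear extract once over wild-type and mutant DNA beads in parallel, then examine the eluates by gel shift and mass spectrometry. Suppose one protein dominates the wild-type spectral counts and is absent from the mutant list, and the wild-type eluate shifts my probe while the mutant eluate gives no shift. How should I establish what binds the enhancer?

Most people would test the dominant protein straight away, and so should you. Transferring the supernatants to fresh beads of the opposite type deserves a pilot when a long list has no leader, or when activity in the control means subtraction could delete the factor. In your scenario, the control is inactive and one candidate already stands out. Express that protein and test it by gel shift, with unlabeled wild-type and mutant oligonucleotides as competitors. Keep your single pull-down, and order an antibody to see whether it supershifts the native heart complex.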